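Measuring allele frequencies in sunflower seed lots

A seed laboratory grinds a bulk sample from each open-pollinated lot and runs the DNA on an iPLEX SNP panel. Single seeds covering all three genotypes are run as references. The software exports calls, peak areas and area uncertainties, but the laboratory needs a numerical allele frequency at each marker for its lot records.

**Watch for this.** Raw area ratios can make a uniform lot look mixed. The software often assigns area to an absent allele, probably from baseline noise, and the distortion grows as the true peak weakens.

**Correct the areas.** In both seeds and bulks, subtract each peak's own uncertainty from its area to obtain x for allele A and y for allele B. This can shrink homozygote scatter considerably while leaving heterozygotes almost unchanged. Reject wells where x + y falls below about 3, then raise negative values to zero. Working in radians, compute p = atan2(y, x)/(π/2).

**Calibrate each marker.** Find the mean p of the AA, AB and BB seeds. Below the AB mean, the B frequency is 0.5 × (p − mean_AA)/(mean_AB − mean_AA). Above it, use 0.5 + 0.5 × (p − mean_AB)/(mean_BB − mean_AB). Limit results to between 0 and 1. A heterozygote-only adjustment assumes that homozygotes reach the ends of the scale, and they can fall far short.

**Verify the result.** Subtraction has little testing behind it, and clean panels may gain little. Compare cluster plots with and without it, and check a bulk of genotyped seeds for lost rare alleles.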